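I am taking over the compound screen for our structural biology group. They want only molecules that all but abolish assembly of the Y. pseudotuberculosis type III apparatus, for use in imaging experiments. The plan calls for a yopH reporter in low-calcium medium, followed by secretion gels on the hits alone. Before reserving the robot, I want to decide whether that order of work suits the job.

What could I lose by filtering on the reporter? It can miss compounds that trim secretion by 30–50%, which would matter if we wanted a broad collection of inhibitors. But the group wants nearly complete assembly blocks, and those lower the signal. The reporter's presumed feedback might depend on how hard secretion is blocked or on which step is hit, and a strong assembly blocker qualifies on either account.

So the ordinary order is fine. I'll pregrow at 26 °C in low calcium, add compounds or DMSO, induce at 37 °C, and read the reporter relative to culture density. Large, repeatable drops will go forward once I've excluded toxicity and interference with the signal. Gels will tell me whether several secreted proteins have nearly disappeared. Transcription inhibitors will turn up too, so the group will need to examine the apparatus and the expression of its components before calling anything an assembly blocker.

I have no reason to assay supernatants from the entire library. I'll reserve the robot for the reporter screen.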